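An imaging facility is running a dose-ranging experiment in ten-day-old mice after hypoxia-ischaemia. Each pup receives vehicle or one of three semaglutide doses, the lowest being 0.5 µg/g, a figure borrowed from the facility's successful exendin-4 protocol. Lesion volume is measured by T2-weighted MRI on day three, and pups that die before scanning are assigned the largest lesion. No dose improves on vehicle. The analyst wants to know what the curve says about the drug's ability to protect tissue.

Start with what produces each value. Let L be the untreated lesion, P the tissue saved and H the damage added by side effects. Survivors average roughly L − P + H. If a fraction m die and receive the value W, then

Mean = (1 − m)(L − P + H) + mW.

Semaglutide can cause early, day-long hypoglycaemia in injured pups at doses where exendin-4 does not, raising both H and m. These can offset even a large P, and every dose here may lie in that range. Further scans merely estimate the same sum more precisely.

To isolate P, we must therefore observe and shrink the other terms. Report deaths and survivor volumes separately. Measure glucose in injured pups at baseline, 30 minutes, 2 hours and 24 hours. Extend single doses down to 0.25 and 0.1 µg/g. If glucose falls, test vehicle, the lower doses and 0.5 µg/g with and without oral glucose, starting at 2 mg/g and verifying correction.

Attributing H to hypoglycaemia is plausible but unproven. It predicts that supplementation will uncover protection at 0.5 µg/g relative to supplemented vehicle.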